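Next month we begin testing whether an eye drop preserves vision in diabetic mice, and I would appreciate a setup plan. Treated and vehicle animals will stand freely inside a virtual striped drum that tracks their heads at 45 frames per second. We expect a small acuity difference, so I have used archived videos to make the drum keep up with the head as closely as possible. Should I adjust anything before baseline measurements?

Yes, slow the drum's following. Snapping it onto the head can create apparent looming, and each startled movement then produces another snap. That cycle could distort your thresholds, and archived videos cannot expose it.

First, center the drum on the average of the last 30 positions, without applying this average to rotation or scoring. Next, record head and drum positions with live animals, enlarging the window until the back-and-forth bouts end. Finally, use that setting in both arms. This advice rests on limited observation, so the live check matters more than my number.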